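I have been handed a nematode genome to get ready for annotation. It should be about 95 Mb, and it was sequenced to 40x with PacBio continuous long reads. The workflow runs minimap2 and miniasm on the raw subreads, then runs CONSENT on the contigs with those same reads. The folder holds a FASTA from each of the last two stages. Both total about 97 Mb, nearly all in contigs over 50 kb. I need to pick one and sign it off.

A hasty sign-off based on length would treat these files as equivalent, when the earlier one still carries roughly the error rate of the reads. Miniasm computes no consensus, and the remaining indels would wreck gene models.

Does CONSENT give me any other concern? It would if it had replaced Canu's read correction, which can shatter an assembly of this size. Correcting reads ahead of miniasm can also break up contigs. Here, though, miniasm received raw subreads, and CONSENT only polished finished contigs. It had no influence on which overlaps entered the graph. This is ordinary assembly followed by polishing, and I have no reason to rebuild it.

I will take the polished file and validate it as usual. Its total length and its share in long contigs already fit the genome. I will map the reads back, inspect coverage drops and clusters of clipped alignments for misjoins, and check conserved genes for completeness and frameshifts. If indels remain common, I will polish further. Otherwise, it goes to annotation.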